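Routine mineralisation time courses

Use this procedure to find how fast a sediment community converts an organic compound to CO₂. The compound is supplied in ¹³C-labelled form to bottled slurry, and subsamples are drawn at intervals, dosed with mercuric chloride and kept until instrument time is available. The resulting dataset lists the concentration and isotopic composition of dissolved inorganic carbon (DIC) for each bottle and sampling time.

The usual practice is to treat each poisoned vial as a snapshot, but cells sometimes survive and go on making labelled CO₂ on the shelf. Autoclaved controls cannot expose this, because their cells are already dead.

1. Test the poison first, since no dose is known to work everywhere. Spike fixed water from live slurry with label, and compare fresh and stored vials. If labelled DIC rises, improve fixation or shorten storage.
2. Draw 5 ml at each time, including zero. Seal 3 ml with at least 50 µl of saturated mercuric chloride, treating it as hazardous waste afterwards.
3. Freeze the other 2 ml at once, unpoisoned, at −20 °C. This gives a record that does not depend on mercury.
4. Assay its labelled substrate. Multiply the loss since time zero by the labelled carbons per molecule to find the most label that respiration could have released.
5. Compare that limit with [DIC] × (sample ¹³C atom fraction − natural fraction). Reject and report vials exceeding it beyond combined measurement error, because they distort the slope.
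6. Fit the remainder, remembering that small failures can pass because some consumed carbon never becomes CO₂.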